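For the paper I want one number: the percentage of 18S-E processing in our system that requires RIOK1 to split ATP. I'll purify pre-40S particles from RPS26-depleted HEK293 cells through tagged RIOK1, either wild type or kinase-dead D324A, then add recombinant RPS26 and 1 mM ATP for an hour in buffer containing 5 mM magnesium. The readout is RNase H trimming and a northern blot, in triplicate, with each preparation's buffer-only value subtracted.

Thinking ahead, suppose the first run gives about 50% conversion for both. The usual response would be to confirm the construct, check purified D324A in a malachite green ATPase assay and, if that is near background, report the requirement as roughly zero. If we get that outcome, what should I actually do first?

Equal conversion could mean that RIOK1 hydrolysis is dispensable, so what else would produce it? A construct mix-up is possible, but nothing particularly suggests one. Endogenous RIOK1 is a limited concern, since purification through the tag should select particles carrying the mutant. Your buffer subtraction handles processing that occurred beforehand, but it leaves the effects of RPS26 and ATP combined.

Would malachite green close the gap? It is suited to enzymes turning over repeatedly and accumulating phosphate. Your RIOK1 is already on its particle, where it may need to split just one ATP in an hour. Assuming 1 µM enzyme in the ATPase assay, that rate gives 1 µM phosphate, only 0.1% of 1 mM ATP and easily lost in the blank. Free protein also lacks any stimulation the particle provides. D324A could therefore look dead in that assay yet remain fast enough for processing. If only half the particles are competent, a slow mutant and a fast wild type could both finish at 50%.

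I can't say that D324A retains such activity, but a near-background reading would not exclude it. Omitting ATP would be more informative, although that removes binding as well as hydrolysis. A nonhydrolyzable analogue helps separate them, and early samples would expose a mutant that merely catches up.

So first I would repeat the processing reaction on both preparations, with RPS26 throughout, comparing ATP, AMP-PNP and no nucleotide at roughly 2, 5, 15 and 60 minutes. Deplete carried-over ATP in the latter two with hexokinase and glucose. If conversion is just as fast without hydrolyzable ATP, you can report roughly zero requirement during this incubation. If it needs ATP, withhold that number: a lagging mutant would implicate RIOK1, while matching rates would leave another ATPase or poor mimicry by the analogue open. I am confident this tests your claim more directly than assaying the free protein.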